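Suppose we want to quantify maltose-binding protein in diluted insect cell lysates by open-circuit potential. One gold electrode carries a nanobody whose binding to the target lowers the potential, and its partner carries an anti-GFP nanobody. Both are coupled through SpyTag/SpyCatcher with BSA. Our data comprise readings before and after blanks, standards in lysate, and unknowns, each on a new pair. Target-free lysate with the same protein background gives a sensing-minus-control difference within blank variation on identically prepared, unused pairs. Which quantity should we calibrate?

Start with what each electrode records, which is its potential after incubation and washing minus its baseline. Call this change S for the sensing electrode and C for the control.

Let b be the size of the fall due to target binding, and let d be any drift common to the pair. Let p and q be the changes that the protein background produces on the sensing and control electrodes. Apart from noise, the readings are

S = −b + d + p

C = d + q.

Subtracting removes the common drift and leaves

D = S − C = −b + (p − q).

The difference therefore measures binding whenever p − q is negligible.

That condition can fail. Nontarget proteins can raise the potential of an anti-GFP control on gold despite BSA, even when they appear to rinse off. If q exceeds p, then D is negative with no target at all. A protein-free blank has p = q = 0 by construction, so it says nothing about this term. When the term matters, both electrodes are conditioned overnight at 4 °C in 10 nM lysozyme in 1× PBS, which suppresses the control's rise in buffer and leaves the sensor able to respond.

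Now apply the equation to our target-free lysate. It has b = 0 but contains the full protein background, so its difference is

D₀ = p − q.

This is exactly the term in question, and it lies within blank variation. The pairs are unused and prepared like the rest, so D₀ represents the same first contact with lysate that the unknowns involve. We need not know p and q separately, or what produces them, because only their difference enters the result.

It follows that b = −D within the noise, and the electrodes need no further treatment. Calculate C − S for each standard, plot it against concentration, and read the unknowns from that curve.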